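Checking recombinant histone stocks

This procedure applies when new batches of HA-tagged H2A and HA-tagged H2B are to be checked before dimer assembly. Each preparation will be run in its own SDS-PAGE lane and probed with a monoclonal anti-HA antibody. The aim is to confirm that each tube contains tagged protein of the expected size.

1. Load the preparations separately. A paired lane matters when an antibody might need both partners, as chromatibody needs H2A and H2B. Anti-HA recognizes a short linear tag on one chain, so no paired lane is required.
2. Include a known HA-tagged protein and an untagged histone, to check detection and background.
3. Stain the membrane before probing, since small proteins can transfer poorly or pass through.
4. If the controls behave, accept each batch that shows a band of the expected size, and continue to dimer assembly.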